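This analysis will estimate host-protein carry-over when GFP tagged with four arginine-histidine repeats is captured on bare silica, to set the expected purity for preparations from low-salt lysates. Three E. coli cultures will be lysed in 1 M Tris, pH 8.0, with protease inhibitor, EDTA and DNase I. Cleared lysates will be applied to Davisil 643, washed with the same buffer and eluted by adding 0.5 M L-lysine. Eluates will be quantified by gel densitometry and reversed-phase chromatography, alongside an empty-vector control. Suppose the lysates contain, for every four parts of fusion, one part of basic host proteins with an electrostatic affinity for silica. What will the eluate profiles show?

My first instinct is that four parts fusion and one part basic host protein would bind and elute together, giving about 80% purity. That requires both to bind in the loading buffer, so I need to check what else is competing for the surface.

Tris has a pKa near 8.1, so 1 M Tris at pH 8.0 contains roughly 0.55 M protonated amine, plus its counterion. The electrostatic screening length is then about 0.4 nm, against roughly 2 nm in 50 mM Tris. With proteins at perhaps tens of micromolar, Tris cations outnumber them around ten-thousand-fold. Most tellingly, the loading buffer already contains about as much cationic amine as the 0.5 M lysine intended for elution. Host proteins held by electrostatic attraction should mostly pass straight through or leave in the wash.

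Would the fusion escape that fate? Its histidines are almost uncharged at pH 8, leaving four arginines on an otherwise acidic protein. Arginine also hydrogen-bonds to silica, and Tris need not compete as effectively as lysine, so some retention is possible. But the tag depends substantially on charge too, and I expect its capture to fall considerably. How far it falls needs a measurement. Either way, a clean eluate would reflect suppression of host binding by the buffer.

So I expect little basic host protein in the eluates, a nearly blank empty-vector profile, and probably a weak fusion band and peak, with much of the green fluorescence in the flow-through and wash. Whatever fusion is recovered may look much purer than 80%, but that would understate carry-over from low-salt lysates. I would repeat the lysis, loading and washing in the intended buffer, such as 50 mM Tris at pH 8.0, and analyse all fractions. There, if both populations bind and elute with similar recovery, roughly 80% fusion and 20% host protein is the reasonable expectation.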